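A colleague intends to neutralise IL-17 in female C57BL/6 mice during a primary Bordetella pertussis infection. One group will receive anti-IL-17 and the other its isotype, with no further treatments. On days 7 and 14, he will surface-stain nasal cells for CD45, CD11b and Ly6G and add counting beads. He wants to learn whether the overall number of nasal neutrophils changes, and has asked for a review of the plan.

Review: The mice, infection and tissue resemble a setting where pooled counts do cause trouble. When repeated anti-Ly6G and a secondary antibody are used to remove nasal neutrophils, the Siglec-F+ fraction declines more reliably than the Siglec-F− fraction. Someone reading only the total might then dismiss cells that were still present. That pattern varies among research groups, so people running such depletions should examine both fractions in their own animals.

This proposal asks only whether the overall number changes after IL-17 neutralisation. A total measures exactly that, and none of his conclusions requires either fraction to have been eliminated.

His staining is also suitable. Surface Ly6G becomes masked when anti-Ly6G has been injected, and these animals will receive only anti-IL-17 or isotype. He has no need to permeabilise the cells.

He should convert the bead-normalised events to neutrophils per nose, compare the groups within each harvest day, and give the difference with a confidence interval. I recommend running the experiment as written.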